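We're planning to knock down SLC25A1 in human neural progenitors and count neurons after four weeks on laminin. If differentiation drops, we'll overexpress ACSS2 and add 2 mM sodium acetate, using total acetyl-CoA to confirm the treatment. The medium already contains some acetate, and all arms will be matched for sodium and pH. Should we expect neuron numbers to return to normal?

Many people would first query the added salt, but your matched media take care of that. My hesitation is that you lose a compound from one pathway and repay it through another. Such supplies are probably not always shared within a cell, so the overall amount can recover while a particular use goes short.

For you, the lost supply is acetyl-CoA from citrate and ACLY, and the use is a change of cell fate. If neuronal genes depend on that supply, you'd see high acetyl-CoA with few neurons and wrongly rule out an acetyl-CoA mechanism. The two enzymes are reported to have distinct roles in neurons, but that doesn't settle what your progenitors will do.

So don't count on recovery. In airway basal cells lacking citrate export, ACSS2 lifts total acetyl-CoA, yet the acetate bypass worsens ciliated differentiation, and imported citrate partly repairs it. Acetate restores histone acetylation in some other cells, so allow for either direction. Look up your medium's acetate concentration, since near 1.8 mM another 2 mM may add nothing. Cross ACSS2 with acetate in both control and knockdown progenitors. Then include a citrate arm, expressing SLC13A5 if it is missing and confirming that citrate gets in. If neuron counts improve with citrate but not with the bypass, that would support dependence on the citrate route.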